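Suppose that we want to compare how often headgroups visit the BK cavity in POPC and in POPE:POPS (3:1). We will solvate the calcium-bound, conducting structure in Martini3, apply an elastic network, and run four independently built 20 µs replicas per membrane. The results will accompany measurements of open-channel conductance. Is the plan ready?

Chance placement of lipids near the pore might bias one run, but the independent builds address that. A subtler issue is that the protein is held near its initial shape, which can mislead when the state of interest lies beyond a rearrangement. Calcium-free BK usually narrows and dries atomistically, yet can stay wet in Martini3, possibly because of the network. It then admits less lipid and shows a composition effect that may disappear when water is excluded.

That error requires a pore that ought to dry. Ours is the conducting state, which passes hydrated ions through a water-filled cavity, so ordinary solvation represents it correctly. Run the plan as written, count headgroups and tails separately, and take error bars from the four replicas.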